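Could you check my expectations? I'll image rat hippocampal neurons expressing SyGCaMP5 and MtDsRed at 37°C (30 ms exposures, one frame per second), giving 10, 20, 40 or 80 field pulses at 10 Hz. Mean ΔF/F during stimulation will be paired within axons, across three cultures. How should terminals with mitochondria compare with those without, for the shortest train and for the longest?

Let's draw two terminals on one axon, one with a mitochondrion and one without. Both receive the same action potentials, and our trains last one, two, four and eight seconds. Mitochondrial uptake through the uniporter rises steeply with cytosolic calcium. During ten pulses, we expect fast buffers and pumps to handle most of the modest load. During eighty, calcium stays elevated, and the mitochondrion has time to remove an appreciable share.

Could our sampling mislead us? At one frame per second, the shortest train gives us about one 30 ms snapshot, whose amplitude depends on when it lands. Both terminals are captured in the same frame, so pairing largely cancels that timing error, but the measurement remains noisy and could hide a small difference. We should lock acquisition to the stimulus so that a frame falls near the end of that train. The longest train gives us about eight frames, which is adequate.

Could SyGCaMP5 saturate and conceal the difference at eighty pulses? Both kinds of terminal would have to sit near its ceiling. At 10 Hz and 37°C, with clearance between spikes, some compression is plausible, but complete masking is unlikely, especially as our mean includes the rising phase. A brief higher-frequency train would confirm the headroom.

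We might also worry that terminals with mitochondria are larger and hold more sensor. Dividing by baseline fluorescence removes most of that brightness effect, provided we subtract background, although the comparison remains an association with mitochondrial presence.

So for ten pulses, we should expect similar responses, with at most a small reduction at terminals with mitochondria that we may well not resolve. For eighty, we should expect a clearly lower mean ΔF/F at terminals with mitochondria, with the gap emerging across the intermediate trains. A null result at ten pulses would not show that mitochondria take up no calcium there.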